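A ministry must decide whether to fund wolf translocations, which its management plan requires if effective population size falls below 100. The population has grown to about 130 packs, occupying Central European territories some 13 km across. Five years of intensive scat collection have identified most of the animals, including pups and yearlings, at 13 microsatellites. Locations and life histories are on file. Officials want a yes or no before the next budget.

The decision rests on Ne, so begin with how it shapes the data. The fewer the effective parents, the more often two offspring share one, which makes sibling frequency roughly proportional to 1/Ne. Scat surveys add clusters of undispersed young. Those clusters span one territory, so the correction should span one too.

Accordingly, identify first-degree pairs using a simulated relatedness threshold, drop one member of each pair within 13 km, and run full-likelihood COLONY.

The inverse relationship suggests that thinning farther would raise Ne. Yet it also removes settled breeders and reduces the sample, and at 25 km the estimate can fall by roughly 40%. A value near 130 could then read as 80 and trigger needless translocations.

This reversal is thinly documented and unexplained, so rerun at several distances and check independently. Drift depends on variation in reproductive success, giving Ne = (kN − 1)/(k − 1 + V/k). Take N as territorial adults in the final years, and k and V as the mean and variance of offspring winning territories over completed lives. Expect roughly the pack count. Advise against translocation if this benchmark and the territory-scale confidence interval both clear 100.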